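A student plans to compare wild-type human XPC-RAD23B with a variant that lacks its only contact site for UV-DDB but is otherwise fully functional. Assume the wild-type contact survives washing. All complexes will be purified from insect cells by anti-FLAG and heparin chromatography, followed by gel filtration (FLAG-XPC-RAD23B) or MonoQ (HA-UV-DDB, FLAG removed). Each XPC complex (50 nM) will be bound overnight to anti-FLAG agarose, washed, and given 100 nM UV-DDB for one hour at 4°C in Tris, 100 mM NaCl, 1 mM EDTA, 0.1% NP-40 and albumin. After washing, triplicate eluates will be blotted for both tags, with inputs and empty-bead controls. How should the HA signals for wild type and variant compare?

Both XPC complexes and UV-DDB bind DNA, so carried-over DNA could bridge them without any protein contact. This error would not cancel, because the variant still binds DNA and empty beads lack the XPC end of the bridge. To erase the difference, however, fragments long enough to hold both proteins would have to retain about as much UV-DDB as the direct contact does. Heparin competes with DNA for these proteins, and the subsequent columns separate them further, with MonoQ retaining free DNA strongly. Any remaining traces are unlikely to do more than add a faint background.

Residual FLAG on UV-DDB could also let it bind the resin directly. That would appear on the empty anti-FLAG beads, and it should be minor after tag removal. Unequal capture of the two XPC complexes would be visible in the FLAG blot and can be corrected by normalisation.

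The meaningful difference between the samples is therefore the contact site, which is assumed to survive washing. Wild type should give a clear HA signal, while the variant should give a much weaker one, at or near the empty-bead level, with comparable FLAG recovery in both.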